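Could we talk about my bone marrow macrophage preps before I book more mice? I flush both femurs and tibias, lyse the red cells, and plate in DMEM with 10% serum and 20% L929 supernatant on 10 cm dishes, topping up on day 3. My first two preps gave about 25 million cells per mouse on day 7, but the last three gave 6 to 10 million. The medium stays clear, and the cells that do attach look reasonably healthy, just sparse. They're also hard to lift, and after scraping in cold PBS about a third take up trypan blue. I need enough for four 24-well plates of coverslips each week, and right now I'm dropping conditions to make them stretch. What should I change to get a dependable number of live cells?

My best bet for the falling yield is weak L929 supernatant, since sparse but healthy cells suggest too little M-CSF. Check whether you changed batch after prep two, or whether it has been ageing in the fridge. Split your next marrow between your current supernatant and 20 to 25 ng/mL recombinant M-CSF. If recombinant rescues the yield, switch to it or make a large, tested batch of supernatant and freeze single-use aliquots. If both do poorly, try another serum lot.

Count the marrow too, expecting roughly 30 to 60 million nucleated cells from an adult's four bones. A low count points to incomplete flushing or harsh lysis. Flush until the bones are white, and limit lysis to a minute or two, or skip it. Seed about 4 to 5 million cells per dish in 10 mL, add 5 mL of complete growth medium on day 3, and feed again on day 5 or 6.

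The death at harvest is probably from scraping. Use bacteriological Petri dishes, because macrophages grip tissue culture plastic very tightly. A change of dish could also explain some of your missing yield, so look at what remains after lifting. Rinse with calcium- and magnesium-free PBS, leave in cold PBS with 2 to 5 mM EDTA for 10 to 15 minutes, then pipette the cells off into medium. Accutase at 37°C helps with stubborn ones. You should get around 90% viability.

Four plates at 100,000 cells per well need about 10 million live cells, so aim for 12 to 15 million. One good mouse covers that, and I'd run this comparison on one before booking more. Once yields recover, freeze spare marrow in 90% serum with 10% DMSO as a reserve for poor weeks.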